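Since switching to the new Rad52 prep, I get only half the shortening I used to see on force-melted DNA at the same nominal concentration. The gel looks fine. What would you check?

My best bet is less active Rad52 per nominal nanomolar, which a gel won't reveal. I'd check these in order:

1. The concentration may be overestimated. Take a UV spectrum and compare both preps on one gel against BSA standards. An A260/A280 above about 0.7 suggests nucleic acid, which inflates the reading and occupies binding sites. Nuclease treatment followed by a heparin column should remove it.
2. Some protein may be aggregated. Spin at 20,000 g for ten minutes and remeasure the supernatant. If much is lost, clean up by size exclusion and freeze single-use aliquots.
3. The final buffer may differ. A more dilute stock brings in more salt and glycerol, so match those and the magnesium. Confirm that any tag was treated the same way.
4. The assay may have changed. Check that you melt the same fraction of DNA, and passivate new tubing or flow cells, which soak up protein.

The quickest functional test is the new prep at one, two and four times your usual concentration, alongside an old aliquot if you have one, at the same force. If more protein restores the shortening, normalise preps by an oligo binding titration. If both preps are weak, suspect the assay. If only the new one plateaus low, repurify.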